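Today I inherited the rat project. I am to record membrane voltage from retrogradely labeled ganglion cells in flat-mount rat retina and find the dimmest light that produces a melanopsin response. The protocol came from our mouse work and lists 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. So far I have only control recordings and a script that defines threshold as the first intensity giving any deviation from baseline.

That script could report a cone threshold. In mouse retina, this mixture can leave enough OFF transmission for a steady hyperpolarization in light and a burst at offset, probably because GluK1 kainate receptors escape full block. The GluK1 antagonist ACET largely suppresses it, so I will measure thresholds with 1 μM ACET added.

I cannot assume rats behave alike. Even the mouse evidence rests on one cell type, with inconsistent results between labs. Quiet population spike recordings would not settle the matter either, so I need my own voltage comparison.

I will move from control to L-AP4, add D-AP5 and DNQX, and finish with ACET, leaving it out in time-matched cells. Each stage gets 15-second steps from around 11 to 13.5 log photons/cm²/s, extended downward if necessary. I will rewrite the script to report the signed difference between baseline and the lower envelope during the last five seconds, flagging offset bursts separately. Only slow depolarizations that increase with intensity and withstand ACET will count toward threshold.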